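A reusable glucose electrode should give the same reading for the same sugar. One made with platinum and nickel instead reads progressively lower, possibly because its product stays stuck to the nickel. A mildly negative hold between scans limits this.

Breast cancer cells kept in unchanged medium can also give a shrinking response, in their case to estradiol. Their secretions are probably accumulating, and daily replacement helps. On a surface or in solution, uncleared output appears to steer both measurements.

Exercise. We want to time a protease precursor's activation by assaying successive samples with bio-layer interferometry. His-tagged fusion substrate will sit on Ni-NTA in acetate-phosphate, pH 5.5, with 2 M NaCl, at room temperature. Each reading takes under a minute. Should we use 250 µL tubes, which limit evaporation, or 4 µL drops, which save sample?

Solution. The options differ in how well they clear released material. Here that is substrate slipping off the nickel in acid, and its retention is welcome, unlike that of the electrode's product or the cells' secretions. Tubes disperse it, so even unactivated precursor would seem to be cutting.

Choose drops. At pH 5.5, the leaching seen in tubes essentially ceases in 4 µL, probably because the protein reattaches. Use a tube only for a 60-second wash after loading. Follow with a 30-second wash in a fresh drop, which should settle to a level baseline, then replace it with 4 µL of sample and fit seconds 2 to 10.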